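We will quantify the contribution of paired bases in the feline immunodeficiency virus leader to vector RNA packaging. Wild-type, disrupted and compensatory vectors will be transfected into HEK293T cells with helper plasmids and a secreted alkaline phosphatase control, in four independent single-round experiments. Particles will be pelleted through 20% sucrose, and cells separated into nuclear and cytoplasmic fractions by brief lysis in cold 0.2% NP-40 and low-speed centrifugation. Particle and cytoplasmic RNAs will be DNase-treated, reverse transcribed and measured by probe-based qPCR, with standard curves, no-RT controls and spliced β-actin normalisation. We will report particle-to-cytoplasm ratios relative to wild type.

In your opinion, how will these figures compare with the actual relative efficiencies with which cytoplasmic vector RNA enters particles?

Packaging efficiency is the amount of vector RNA in particles relative to the amount available in the cytoplasm. Cold, dilute NP-40 dissolves the plasma membrane while leaving nuclei largely intact, so a low-speed spin gives a reasonable cytoplasmic fraction. The sucrose cushion separates particles from most free RNA and soluble material. Dividing one measurement by the other corrects for mutations that alter transcription, stability or export, and expressing the ratio relative to wild type cancels recovery factors shared by all constructs.

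The step most worth weighing is the fractionation, because spliced β-actin mRNA cannot reveal leakage from nuclei. Leaked vector RNA would inflate the denominator and make packaging look less efficient. To distort the comparison, however, leakage would have to contribute a substantial share of the cytoplasmic signal, and that share would have to differ between constructs. Brief lysis in cold 0.2% NP-40 should release little nuclear RNA, all samples receive the same treatment, and the vectors differ by a few leader bases while sharing their export machinery. As a rough illustration, even if leakage added 5% to the wild-type signal and 10% to a mutant's, the relative efficiency would shift by only about 5%, which is within ordinary transfection and qPCR scatter.

The other measurements are suitably controlled. DNase treatment and no-RT reactions address plasmid carryover, standard curves account for amplification efficiency, and alkaline phosphatase tracks transfection. Gag comes from the same helper plasmid throughout, so the mutations do not alter the packaging protein.

I expect the reported figures to match the actual relative efficiencies closely, within experimental error. Four independent experiments should resolve differences of roughly twofold or more. A fall with disruption and recovery with compensation would be good evidence that the pairing itself contributes to packaging.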